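This entry is for measuring type I interferon induction in cells grown with human platelet lysate (hPL). The usual approach is to keep the growth medium and compare treated wells with matched vehicle wells, but those controls can already be stimulated. In the human glioblastoma line DBTRG-05MG, 5% hPL with 2 U/mL heparin raises phospho-STAT1, phospho-STAT2 and phospho-IRF3 above their levels in 10% fetal bovine serum (FBS), enough to see on a blot within two days. IFN-α, IFN-β and MxA transcripts also rise. Lowering hPL to 2.5% still leaves phosphorylation raised.

The lysate is probably triggering a type I interferon response, although heparin or the absence of FBS could contribute. The raised baseline might shrink a compound's apparent fold induction, or the cells might instead be primed to overreact. Normalising each medium to its own vehicle hides the baseline shift.

For interferon assays in this line, use 10% FBS without hPL or heparin, in vehicle and treated wells alike. This gives a lower baseline than either hPL concentration, whichever component is responsible. Start from stock never grown in hPL if you have it.

If your stock has been grown in hPL, check its baseline by comparing unstimulated cells in their usual medium, 10% FBS, and 10% FBS with 2 U/mL heparin. One way is to blot phospho-STAT1 and measure IFN-β and MxA mRNA in triplicate at 24 and 48 hours, including interferon-treated wells to confirm that the cells can respond. Express everything relative to FBS cultures never grown in hPL, since recently switched cells might still be activated.

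If the baseline is raised, the first thing to try is two or three passages in FBS, followed by a repeat check. That number is a starting guess, so change to stock never grown in hPL if the signal persists.

The effect is established for this glioblastoma line with one commercial lysate, UltraGRO, plus heparin, within 48 hours of culture. With other cells, other lysates, heparin-free formulations or concentrations below 2.5%, use FBS anyway when switching is easy, and run the check before a costly change such as rebuilding a cell bank.

Keeping hPL is reasonable when your cells show equally low baselines and similar responses in both media, or when behaviour in hPL is itself the question. If hPL is unavoidable, confirm hits in a medium without it. Otherwise, run the assay in 10% FBS.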